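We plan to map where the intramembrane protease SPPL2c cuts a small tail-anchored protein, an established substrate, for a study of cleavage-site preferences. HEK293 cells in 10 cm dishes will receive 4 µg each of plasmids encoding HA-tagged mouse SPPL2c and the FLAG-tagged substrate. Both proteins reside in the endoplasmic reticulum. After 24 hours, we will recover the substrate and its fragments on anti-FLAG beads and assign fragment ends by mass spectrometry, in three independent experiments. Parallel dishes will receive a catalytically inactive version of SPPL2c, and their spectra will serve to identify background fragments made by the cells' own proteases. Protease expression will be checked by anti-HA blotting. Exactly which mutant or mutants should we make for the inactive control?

What must the mutation remove? SPPL2c is an aspartyl protease of the GxGD family, with two catalytic aspartates in adjacent membrane segments, one in the YD motif and one in the GxGD motif. The usual control replaces the second with alanine.

Could the remaining aspartate sustain cleavage, so that I need a double mutant? The two act together to activate water and transfer protons, so losing either should disable catalysis. A second substitution offers no clear gain.

Would asparagine be safer than alanine? It is closer in size, but alanine is well tolerated in membrane helices and removes the carboxyl group unambiguously. I see no particular reason to expect misfolding, and the planned anti-HA blot will reveal poor accumulation.

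Might the mutant fail to mature or reach the substrate? Unlike presenilin, SPPL2c does not need activating self-cleavage, and both proteins reside in the endoplasmic reticulum, so no onward transport is required.

Could endogenous enzymes spoil the comparison? SPPL2c is essentially a testis protein, so I expect little in HEK293 cells. Their own signal peptide peptidase can cut some tail-anchored proteins, but that is the background these dishes are meant to show. The inactive protein might bind substrate and partly shield it from such cleavage, although that risk would apply equally to a double mutant and does not change my choice.

Which residue is it, exactly? I understand the mouse GxGD aspartate to be residue 457, but numbering differs between species and can shift with tags, so the motif is the deciding identifier.

What would I make, then? I would make one mutant, mouse SPPL2c D457A, in the otherwise identical HA-tagged construct, confirming that this position is the GxGD aspartate before ordering primers. I am highly confident that it will be inactive, and I expect SPPL2c-dependent fragments to disappear or fall to background while those made by the cells' own proteases persist.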